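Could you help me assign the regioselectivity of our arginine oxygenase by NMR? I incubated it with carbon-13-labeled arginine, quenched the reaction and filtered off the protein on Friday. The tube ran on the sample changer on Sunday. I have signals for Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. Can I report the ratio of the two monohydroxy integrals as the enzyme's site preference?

First find out whether that ratio moves without enzyme. Dihydroxyarginine can revert to monohydroxyarginine, so either signal could have grown over the weekend. An enzyme-free arginine blank cannot reveal this, since it contains no dihydroxyarginine.

Prepare a fresh quenched filtrate with an internal standard and acquire immediately. Keep it at room temperature and acquire again after several hours, a day and a week. Any isomer that grows as dihydroxyarginine shrinks has a nonenzymatic source, although the enzyme might make it too. The breakdown rate is poorly known, so let these spectra show how much delay you can tolerate.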